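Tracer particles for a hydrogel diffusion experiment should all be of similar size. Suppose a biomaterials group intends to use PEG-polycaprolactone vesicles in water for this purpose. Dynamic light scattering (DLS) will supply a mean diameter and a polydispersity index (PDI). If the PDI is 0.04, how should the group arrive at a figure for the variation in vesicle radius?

Begin with the signal. Diffusing particles contribute decays exp(−Γt) to the field correlation function, where Γ = Dq², D is the diffusion coefficient and q is the magnitude of the scattering vector. The total is

g(t) = Σ wᵢ exp(−Γᵢt),

where wᵢ is each population's share of the scattered intensity. Cumulant analysis gives

PDI = variance(Γ)/mean(Γ)².

Since D varies inversely with hydrodynamic radius, √PDI approximates the intensity-weighted relative width for one narrow population. Converting 0.04 to 20% thus presupposes the uniformity in question.

In aqueous PHPMA-based dispersions, a mixture of spheres and vesicles can give the same low PDI as uniform vesicles. The equations suggest a possible reason: the weights favor large particles, and a decay rate does not identify shape. For PEG-polycaprolactone the matter is unsettled, so the reading is provisional. Shape and width each need their own measurement.

1. Keep DLS as the screen, starting at 0.1% w/w in deionized water.
2. Obtain shape from several transmission electron microscopy fields. Reject mixed or widely varying batches before spending X-ray time on them.
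3. Collect small-angle X-ray scattering (SAXS), starting at 1.0% w/w. A thin shell of radius R scatters roughly as [sin(qR)/(qR)]². Different radii put the minima in different places, so multiple fringes survive when the distribution is narrow.
4. Fit a vesicle model. A workable setup has Gaussian radius and thickness distributions, a structure factor of 1 and a fixed stabilizer radius of gyration, with smeared points near the beamstop removed.
5. Compute 100 × standard deviation/mean for the mid-membrane radius. About 15% is relatively narrow, and about 30% is broad.

Without SAXS, the first thing to try is measuring several hundred vesicles, preferably by cryogenic electron microscopy. The group should quote the measured spread and choose as its tracer a vesicle-only batch near or below 15%.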